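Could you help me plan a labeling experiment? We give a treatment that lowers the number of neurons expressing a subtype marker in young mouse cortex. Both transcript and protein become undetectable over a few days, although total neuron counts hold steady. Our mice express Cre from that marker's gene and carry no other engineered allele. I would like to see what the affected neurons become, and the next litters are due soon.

Your current mice may be enough, because neurons can still contain Cre after its driver's transcript and protein become undetectable. Stain treated and control tissue for Cre protein at the intended injection age, pairing it with marker protein and, separately, marker transcript. If treatment raises the marker-negative share of Cre-positive cells while total Cre counts hold, affected cells remain accessible. Promptly inject a fast Cre-dependent vector, such as a herpes simplex vector, and count marker-negative labeled cells too. Evidence is limited to neonatal mice, so repeat the stain before injecting at another age.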